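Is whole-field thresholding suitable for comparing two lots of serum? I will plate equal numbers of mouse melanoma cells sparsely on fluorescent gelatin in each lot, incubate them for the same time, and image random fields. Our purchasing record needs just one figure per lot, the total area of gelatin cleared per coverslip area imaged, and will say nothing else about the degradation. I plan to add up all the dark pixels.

Set one threshold for cleared gelatin and apply it across the whole of every field, as you propose. Your figure is a total, so every cleared patch belongs in it.

Pooling causes trouble when someone wants to know where or how cells degrade matrix. In one mouse melanoma line, spots away from cells can change far more than spots beneath them, and a combined number hides that difference. Such questions call for separate counts, with distant spots divided by cell-free area. Your record asks only how much gelatin is gone. Splitting the cleared area into two compartments and adding them back together gives the same answer, whether the outlying patches come from released protease or from cells that moved on.

The procedure is the ordinary one:

1. Prepare all coverslips from the same batch of gelatin, so that coating differences do not pass for serum differences.
2. Include a coverslip without cells for each serum lot, to estimate dark area that the cells did not cause.
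3. Seed equal numbers and fix everything after the same incubation.
4. Image randomly chosen fields with identical settings. Avoid picking fields for their conspicuous holes.
5. Apply your threshold without a cell mask, since a mask would discard clearing that belongs in the total.
6. For each coverslip, calculate 100 × summed dark area ÷ summed imaged area, and subtract the value for the matching blank.
7. Repeat with independent platings, and give the mean and spread for each lot.

Label the result as the total percentage of gelatin cleared. You have no need for cell tracking or conditioned medium, because nothing in the record depends on how a patch arose. Go ahead with the pooled measurement and compare the lots on that.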